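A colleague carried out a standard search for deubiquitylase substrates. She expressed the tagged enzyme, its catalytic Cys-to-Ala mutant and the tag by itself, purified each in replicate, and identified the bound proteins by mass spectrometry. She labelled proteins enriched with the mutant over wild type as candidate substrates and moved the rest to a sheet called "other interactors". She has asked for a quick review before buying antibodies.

The experiment has the right samples, but the second sheet may contain substrates. Her rule presumes that the mutation stops cleavage while preserving binding. An alanine mutant can instead lose a substrate that wild type pulls down, probably because it grips free ubiquitin and leaves no room. The expected enrichment then runs backwards.

The main repair needs no new samples. She should merge the sheets and test wild type against tag, then mutant against tag. Anything passing either comparison belongs among the candidates, with twofold enrichment at a 5% false discovery rate as an initial bar.

She should then scale intensities to the bait in each sample and compute log2(mutant/wild type). A positive value is compatible with trapping. A negative one suggests that binding requires an undamaged or unoccupied active site, and a value around zero leaves the question open. Proteins found consistently with wild type but missing with the mutant must be retained.

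Before choosing antibodies, she should blot both pulldowns for ubiquitin, keeping the 8–17 kDa region. Intense mono- or di-ubiquitin in just the mutant lane would justify spending first on wild-type-only binders. A smear high on the gel would support her original priorities. Either outcome is plausible, since support for the reversal is qualitative and limited to one enzyme, and other deubiquitylase mutants trap well.

For the chosen proteins, she should confirm the interaction in the reverse direction and at endogenous levels. Adding ethidium bromide will test whether any DNA-binding partner is attached through DNA.

Lastly, she needs evidence of catalysis. She should stimulate cells to ubiquitylate the candidate, purify it, strip its partners with 1 M NaCl, and compare ubiquitin blots after incubation with recombinant enzyme or tag alone. A knockout would not settle this by itself, because losing the enzyme can also interfere with the candidate becoming ubiquitylated.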